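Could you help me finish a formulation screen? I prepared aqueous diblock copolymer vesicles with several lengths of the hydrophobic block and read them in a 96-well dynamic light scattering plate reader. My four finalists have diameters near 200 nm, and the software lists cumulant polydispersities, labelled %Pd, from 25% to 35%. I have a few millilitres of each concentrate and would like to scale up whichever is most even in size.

Get a radius distribution for all four finalists by small-angle X-ray scattering (SAXS) before you drop any. Your %Pd is just 100 times the square root of the polydispersity index, so your indices span about 0.06 to 0.12. They come from faint curvature in a signal dominated by large particles, and can put similar formulations in the wrong order.

Measure at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. For you, that means below roughly 0.03 nm⁻¹. Fit a vesicle model with separate Gaussian distributions for R and membrane thickness, fixing the stabilizer's radius of gyration at √(contour length × Kuhn length/6). Include instrumental smearing, which otherwise masquerades as breadth.

Image each finalist by transmission electron microscopy as well, since small spheres can go unnoticed beneath an excellent fit.

Scale up the sphere-free formulation with the lowest σR/R, the radius standard deviation over its mean. Around 15% is relatively narrow and 30% is broad. These guides rest on limited evidence, so check your verdict against the images.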